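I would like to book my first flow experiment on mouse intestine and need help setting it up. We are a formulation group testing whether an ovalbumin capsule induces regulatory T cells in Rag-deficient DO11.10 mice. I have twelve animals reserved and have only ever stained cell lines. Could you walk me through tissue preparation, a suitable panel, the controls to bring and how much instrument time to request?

I'd practise on two spare wild-type BALB/c mice first, then process your twelve over two days with groups balanced across both. Use four each for empty capsule, ovalbumin capsule and dose-matched free ovalbumin, all on the same diet, harvesting after about a week of dosing.

Take small intestine, mesenteric nodes and spleen. The last two just need mashing through a strainer, plus red cell lysis for spleen. For intestine:

- Remove fat and any Peyer's patches, open lengthwise, rinse and cut into 1 cm pieces.
- Shake twice for 15 minutes at 37°C in calcium- and magnesium-free HBSS with 5% serum and 5 mM EDTA, adding 1 mM DTT to the first wash.
- Rinse well, because EDTA inhibits collagenase. Mince and shake for 30 minutes at 37°C in 10 ml RPMI with serum, 0.5 to 1 mg/ml collagenase VIII and 50 µg/ml DNase I. Switch to gentler collagenase D if viability is poor.
- Quench cold and filter at 70 microns. A 40/80% Percoll gradient cleans up dirty preps but costs cells.

Stain up to two million cells with fixable viability dye in plain PBS, then Fc block. A workable panel is CD45 BV510, CD3 FITC, CD4 BV421, KJ1-26 APC for the transgenic receptor and Foxp3 PE, with near-infrared viability dye and CD11b/Siglec-F in APC-Cy7 as a shared exclusion channel. Surface stain for 25 minutes cold, then use a Foxp3 fixation kit before adding the Foxp3 antibody. Confirm the colours suit the instrument.

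Bring these controls:

- Single stains and unstained gut set compensation and show autofluorescence.
- Gut samples omitting Foxp3 or KJ1-26 set the gates.
- Wild-type spleen proves the Foxp3 stain worked, since your untreated mice should have very few splenic Tregs.
- Empty-capsule mice set the baseline for each tissue. Even without ovalbumin, this strain's gut Foxp3 percentage can exceed wild type, probably through cross-reactive food or microbial antigens, so only an increase over these controls shows induction.

That background isn't seen in every colony, so check an untreated Rag-deficient DO11.10 or two in your pilot. If it is high, a purified casein diet for all groups, ideally from before weaning, can lower it but is unlikely to remove it.

Allow six to eight hours for preparation, refrigerate the fixed cells, and book three hours the next morning per batch, plus two assisted hours for the pilot. These guts contain few T cells, so acquire whole samples with counting beads and report numbers alongside percentages.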